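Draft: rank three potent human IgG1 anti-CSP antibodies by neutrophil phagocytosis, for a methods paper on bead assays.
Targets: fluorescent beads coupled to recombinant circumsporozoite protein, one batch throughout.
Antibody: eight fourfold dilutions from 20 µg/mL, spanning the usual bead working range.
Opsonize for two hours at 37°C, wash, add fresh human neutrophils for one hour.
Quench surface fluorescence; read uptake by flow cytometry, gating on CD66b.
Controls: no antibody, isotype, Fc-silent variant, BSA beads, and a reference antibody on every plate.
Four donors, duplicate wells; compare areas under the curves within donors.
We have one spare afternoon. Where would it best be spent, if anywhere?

With potent antibodies, saturation could hide differences, but your series runs down to about 1.2 ng/mL, which should be low enough to capture the rising part of the curves. Washing before adding cells removes free antibody that might compete for Fc receptors. One bead batch fixes antigen density, and comparisons within donors, with a reference on every plate, deal with the main biological and plate variation. I wouldn't spend the afternoon on any of those.

The step that depends on something your draft doesn't specify is the quench. Trypan blue and similar agents work well on accessible fluorophores, but many fluorescent beads carry their dye inside the polystyrene, where it is largely protected. If yours do, a bead stuck to a neutrophil could stay bright and be counted as ingested, and CD66b gating would not separate the two.

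Your controls would not reveal this. The isotype, Fc-silent variant and BSA beads all reduce attachment along with ingestion, so they would look clean either way. Since all three antibodies are IgG1 and have an hour to drive uptake, the ranking might well survive. Still, antibodies against a repetitive protein like CSP can differ in how they cluster beads, and a methods paper would be claiming specifically that the readout measures internalization.

I would use part of the afternoon to run your opsonized beads through the cytometer without cells, with and without the quencher, at the assay's concentration and settings. Every bead is then exposed, so any that remains bright shows what an attached bead could contribute. If the signal falls below your uptake gate, run the four donors as drafted. If it stays above, replace the quench with a cold stain after uptake, using an anti-human IgG Fab-specific reagent or another bead-surface label in a separate colour, to flag cells carrying external beads. Then base the ranking on bead-positive cells that lack that external signal, and describe the readout accordingly.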